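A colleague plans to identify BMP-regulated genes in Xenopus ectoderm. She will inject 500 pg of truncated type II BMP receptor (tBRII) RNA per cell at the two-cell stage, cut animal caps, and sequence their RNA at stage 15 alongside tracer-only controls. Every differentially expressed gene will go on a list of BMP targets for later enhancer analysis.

The list needs a signaling check first, because tBRII also suppresses Activin/Nodal signaling, and this comparison cannot assign genes to one pathway. At her dose, she should expect to lose most phospho-Smad2 and only about half of phospho-Smad1/5/8. Outcomes vary among laboratories, so she should blot her own stage 15 caps and controls for both.

If only phospho-Smad1/5/8 drops, her plan stands. If both drop, she should try less RNA, although a selective dose may not exist. Failing that, she can describe the genes as responding to dual inhibition, or switch to 20 µM dorsomorphin and confirm that it lowers phospho-Smad1/5/8 while largely sparing phospho-Smad2. There is little room to go higher, since 30 µM reduces Smad2 activity too.

Why would a BMP receptor affect Smad2? The cause is unknown. It might bind Activin-pathway ligands and receptors, or the loss might follow from changed cell fate. Either way, she should hold off on libraries until she has the blot, and attribute the list to BMP alone only if phospho-Smad2 holds.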